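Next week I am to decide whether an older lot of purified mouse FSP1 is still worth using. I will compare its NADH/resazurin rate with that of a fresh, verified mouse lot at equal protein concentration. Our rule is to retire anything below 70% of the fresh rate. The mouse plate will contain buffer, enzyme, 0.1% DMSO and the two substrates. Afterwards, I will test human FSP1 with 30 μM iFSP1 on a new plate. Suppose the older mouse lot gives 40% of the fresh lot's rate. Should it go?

Seeing mouse FSP1 and 30 μM iFSP1 on the same schedule makes me stop for a moment. That dose substantially inhibits the purified mouse enzyme in the NADH/resazurin assay, despite the compound's human-specific reputation. A low mouse rate in a well containing it would be no grounds for discarding the lot.

My mouse wells contain no iFSP1, though. The compound comes out later, for a different protein on a new plate. However it produces its effect on the mouse reaction, it cannot do so in wells it never enters. This is an ordinary comparison of two lots, and a lower rate means less activity for the same amount of protein.

I will dilute both mouse lots to 3 μM in 375 mM NaCl, 100 mM sodium phosphate, pH 7.0, with 0.1% DMSO in each. After 10 minutes I will add NADH to 500 μM and begin reading absorbance at 340 nm every 15 seconds, at room temperature with shaking at 300 rpm. When the trace is level, I will start the reaction with 200 μM resazurin.

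For each well I will take the slope of the first 10 reaction readings. Then I will divide the older lot's slope by the fresh lot's slope and average that ratio over our usual three independent runs. Both lots share the same buffer, solvent, substrates and protein concentration, so the ratio answers the question directly. The human plate can go ahead afterwards as scheduled, and its result does not enter this calculation.

A ratio of 0.40 would mean that the older lot has 60% less activity per unit of protein than the fresh one. That is well below our 70% threshold, so on that result I will retire the older lot and move our experiments to the fresh stock.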